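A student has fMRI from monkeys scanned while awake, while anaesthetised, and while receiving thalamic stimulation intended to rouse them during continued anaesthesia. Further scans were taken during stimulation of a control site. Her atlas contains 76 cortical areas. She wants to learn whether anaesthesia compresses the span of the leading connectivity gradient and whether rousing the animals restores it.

On coarse atlases, detecting a change in span depends considerably on kernel and density, and little on alpha.

**Would a null result under the defaults settle her question?**
No. Normalized angle at 10% density can conceal both compression and restoration.

**What should she specify beforehand?**
She should designate cosine at 10% as primary, plus normalized angle at 10%, 50% and 90%, always with connected graphs and alpha 0.5.

**Given the sparse evidence favouring cosine, what would be convincing?**
Standardized effects, calculated within each setting and all reported, should agree in direction, with restoration absent at the control site.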